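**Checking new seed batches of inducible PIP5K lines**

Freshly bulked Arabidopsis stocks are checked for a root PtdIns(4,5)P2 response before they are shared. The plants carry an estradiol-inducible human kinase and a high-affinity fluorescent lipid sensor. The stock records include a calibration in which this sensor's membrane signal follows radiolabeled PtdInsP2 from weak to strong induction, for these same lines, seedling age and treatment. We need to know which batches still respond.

Screen the batches by confocal imaging and keep those that show the expected membrane recruitment. Imaging is unsafe when a sensor has never been shown to detect the kinase's product: PH(PLC), for example, can remain cytosolic in roots through a massive increase. The sensor used here has already been checked against lipid measurements under the same perturbation, so routine checks need no new radiolabeling.

1. Use the recorded seedling age, estradiol dose and induction time, because the calibration applies to those conditions.
2. Include mock-treated seedlings and a known responsive batch. These establish the baseline and show that the inducer worked.
3. Image the same root zone at fixed, unsaturated settings, so that intensities are comparable. Confirm that the sensor is expressed, since a dark root cannot be scored.
4. Subtract background and calculate the membrane/cytosol ratio. Average by seedling, because cells within a root are not independent replicates.
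5. Release batches whose induced/mock change reproducibly falls within the calibrated responsive range. Set aside the others, since a lack of recruitment is informative with this sensor.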